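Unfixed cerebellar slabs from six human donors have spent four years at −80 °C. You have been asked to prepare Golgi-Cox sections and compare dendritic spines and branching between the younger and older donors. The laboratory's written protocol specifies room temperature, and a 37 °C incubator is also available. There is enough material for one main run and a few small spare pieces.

**1. Which step most affects the outcome?**

Keep the tissue in an ice-water bath throughout impregnation. After thawing, unfixed brain undergoes rapid autolysis, or self-digestion, when warm. Room temperature may cost you roughly three quarters of the neurons you could have seen, and the incubator can leave almost no spines.

**2. How would you carry out the run?**

Precool the stain, which is 1% mercuric chloride, 1% potassium dichromate and 1% potassium chromate. Trim the slabs to 3 mm as soon as they can be cut, and submerge them at once. Keep them sealed, dark and iced for 30 days, exchanging chilled stain on days 1, 8, 15, 22 and 28. Cryosection after three days in 30% sucrose.

**3. A spare piece shows plenty of cell bodies on day 15. Should you stop?**

No, because spines and branches continue to fill after cell counts plateau. Assess those features in 100 µm sections. Even finished dendrites may look somewhat shorter than after warm staining. The supporting evidence is modest, so check the trade-off on spares matched for donor, region and depth.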